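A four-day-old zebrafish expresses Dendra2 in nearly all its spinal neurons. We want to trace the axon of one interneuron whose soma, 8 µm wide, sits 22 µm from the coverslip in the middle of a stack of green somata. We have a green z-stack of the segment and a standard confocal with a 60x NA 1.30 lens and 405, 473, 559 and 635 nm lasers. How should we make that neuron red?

Conversion at 405 nm needs one beam, and every plane receives its full power, so stacked somata redden too. Primed conversion needs blue and then red light within milliseconds. Its rate should therefore follow the product of their intensities, which probably explains its confinement to roughly 4–8 µm axially at NA 1.30.

Without adding optics, scan a 4–5 µm circle inside the soma with 473 nm (2–4 µW) and 635 nm (1–2 mW) simultaneously, at 2 µs per pixel, for up to a minute. Those widths come from gels, so confirm selectivity in side views.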